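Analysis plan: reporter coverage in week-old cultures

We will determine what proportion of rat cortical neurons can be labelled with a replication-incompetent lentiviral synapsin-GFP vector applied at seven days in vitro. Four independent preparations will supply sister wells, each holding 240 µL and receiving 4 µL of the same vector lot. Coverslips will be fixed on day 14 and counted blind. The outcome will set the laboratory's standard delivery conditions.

The obvious approach is to apply vector alone and count green cells. That would probably underestimate attainable coverage, because the hyaluronan-rich matrix of maturing neurons appears to restrict particle access. Vector alone will therefore be the baseline for comparison with 10 and 30 U/mL bovine testicular hyaluronidase.

Wells will retain 156 µL of conditioned medium and receive 80 µL of warm complete medium containing freshly dissolved enzyme at 0, 30 or 90 U/mL, immediately followed by vector. No medium will be changed for at least 48 hours. Higher concentrations are excluded because of toxicity risk.

The primary outcome is the percentage of NeuN-positive cells expressing GFP, compared with baseline within each preparation. We expect higher coverage without added death, but prior evidence is slight, so parallel wells will undergo propidium iodide and Hoechst counts on days 10 and 14. Neurite morphology will also be compared, since hyaluronan influences growth.

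We will adopt 30 U/mL if coverage improves with survival and morphology unchanged, and otherwise consider 10 U/mL or none. The standard will not cover work requiring intact perineuronal nets.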